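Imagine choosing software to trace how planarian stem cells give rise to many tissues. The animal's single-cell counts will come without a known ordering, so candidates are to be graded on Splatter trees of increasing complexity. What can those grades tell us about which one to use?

A simulator lays out mean expression along branches and adds count noise, and a tool then embeds the cells and connects neighbours. Each score therefore reflects simulator and tool together.

Near its defaults, Splatter often yields embedded branches close to earlier segments, though which stage is responsible is unsettled. Monocle2's pseudotime worsens with these short-circuits while diffusion maps endure, and sparse PROSSTT trees can reverse that ranking. Whether planarian data overlap similarly needs checking.

It follows that you should vary the simulator. Match bifurcations and cells per branch in both, score each bifurcation count separately, and choose a tool that leads in both.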